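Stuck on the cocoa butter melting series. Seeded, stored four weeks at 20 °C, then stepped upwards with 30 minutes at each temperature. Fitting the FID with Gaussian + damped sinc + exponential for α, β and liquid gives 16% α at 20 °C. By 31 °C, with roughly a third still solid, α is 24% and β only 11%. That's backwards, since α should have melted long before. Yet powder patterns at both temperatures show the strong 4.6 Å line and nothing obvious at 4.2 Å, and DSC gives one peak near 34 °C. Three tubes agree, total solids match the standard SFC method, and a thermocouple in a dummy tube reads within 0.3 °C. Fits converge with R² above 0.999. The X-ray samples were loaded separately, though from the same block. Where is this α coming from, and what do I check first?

The α is almost certainly a fitting artefact. Real α cannot survive at 31 °C, and your X-ray and DSC results both indicate β. The Gaussian is probably absorbing β signal that one damped sinc cannot describe. Correct totals and a high R² don't validate that split.

1. First, check the Gaussian, written as exp[−½(t/T)²]. A T of 8 to 10 µs is suspiciously short for α. Then refit without α, using S·exp[−½(t/T)²]·sin(At)/(At) plus liquid, all parameters positive and free. The second moment, 1/T² + A²/3, should be about 0.014 to 0.016 µs⁻² for β/β′, against 0.007 for α.
2. Vary the starting values and first fitted point. Large swings in α with steady total solids mean the split is not identifiable.
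3. Check the liquid term against fully melted butter, since field inhomogeneity makes it non-exponential.

For better fractions, record 100 µs of FID followed by CPMG echoes covering the liquid decay. Fit only amplitudes, by non-negative least squares, using:

- For α, 20 Gaussians with T from 11 to 13 µs.
- For β/β′, 40 terms exp[−½(Bt)²]·sin(At)/(At) with A from 0.145 to 0.190 rad/µs, plus 100 exponentials from 17 to 45 µs. Optimise B on well-tempered butter (about 0.060 to 0.067 µs⁻¹), then fix it.
- For semisolid, 100 exponentials from 50 µs to 2 ms.
- For liquid, 100 exponentials from 2 ms to 1.2 s.

Space the exponentials logarithmically and the rest linearly, then divide each class's sum by the total. This is semi-quantitative, cannot separate β from β′, and may leave a few percent false α.

If you need further proof, take X-ray material from an actual NMR tube, keeping it at temperature. For this series, sum the two solid components and report total solids against temperature, with the form assigned by diffraction.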